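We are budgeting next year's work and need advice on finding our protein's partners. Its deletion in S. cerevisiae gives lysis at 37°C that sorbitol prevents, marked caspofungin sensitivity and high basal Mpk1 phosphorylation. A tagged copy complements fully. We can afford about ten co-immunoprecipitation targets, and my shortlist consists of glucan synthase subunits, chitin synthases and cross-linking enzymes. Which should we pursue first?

The load on a yeast wall comes from the pressure inside it, so your phenotypes can reflect excess turgor as well as faulty construction. Cells that retain glycerol fortify their walls, depend on that fortification, and are rescued when sorbitol eases the pressure. Your entire shortlist could therefore belong to the wrong process. Settle that first.

1. Wash log-phase mutant and wild-type cells and bring them to an A600 of about 0.7 in water. Add Zymolyase 20T to 150 µg/ml and divide successive readings by the starting value. Include samples lacking enzyme to account for osmotic shock.

2. Quantify glycerol inside unstressed cells, normalize to culture density, and include fps1Δ as a positive control. Expect a serious export defect to raise it severalfold.

3. Remove both GPD1 and GPD2 from the mutant, since lysis can persist with either present. Recheck lysis, caspofungin sensitivity and Mpk1. Consider homozygous diploids for stronger lysis and fewer suppressors.

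4. Require agreement, because remodeling can make true wall mutants resist digestion. Rapid digestion, normal glycerol and no suppression justify your shortlist. Slow digestion, high glycerol and suppression redirect you to glycerol handling. If the results conflict, postpone choosing targets.

5. If glycerol is responsible, combine your deletion with fps1Δ and compare it with the single mutants at a semi-permissive temperature, searching around 34.5°C. Overproduction should aggravate the fps1Δ defect, whereas impaired Fps1 function should add nothing.

6. Confirm by following labeled glycerol release after hypo-osmotic shock, correcting for the poorer loading of channel mutants. Rescue by multicopy FPS1 and resistance to 5–10 mM arsenite, which enters through Fps1, also support impaired export. A strong Fps1 band does not show activity, because poorly active channels can accumulate.

For retention, start your pull-downs with Fps1 and its regulators. For overproduction, start with glycerol synthesis enzymes and theirs. The pressure explanation rests on inferred turgor in a single background, so let your own results direct the budget.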